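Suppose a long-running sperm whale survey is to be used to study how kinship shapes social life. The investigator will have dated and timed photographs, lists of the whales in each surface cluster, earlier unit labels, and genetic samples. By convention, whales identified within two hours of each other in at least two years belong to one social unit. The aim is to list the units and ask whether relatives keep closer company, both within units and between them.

The convention counts meetings but never time apart, and a link once made never lapses. Two gradually merging units can thus qualify as one years before they are nearly inseparable, and a single unit can contain two matrilines often seen separately. Both patterns are known from one intensively observed, declining Eastern Caribbean population. How common they are is not established, so examine your own units year by year.

First, apply the rule provisionally and keep every earlier label.

Second, look for subsets in each well-observed year, since divisions can weaken. For each pair, calculate the half-weight index, 2x/(a+b), where x is the number of days they shared a surface cluster and a and b are the numbers of days each was identified. Divide each unit's network by eigenvector modularity. Modularity above about 0.3 suggests subdivision, and whales with absolute eigenvector values below 0.1 are uncertainly placed. This is practical, although screening every unit has not been shown to improve the final list.

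Third, check for a sighting gap. Take the subsets from earlier labels or a different year, so that an accidental grouping cannot validate itself. Each year, compare how often pairs are identified on the same day between and within subsets, excluding mother–calf pairs. Much lower rates between subsets reveal a gap. They do not tell you whether the subsets really part or form one widely spread, partly photographed unit. If sightings are too few, report cohesion as unknown.

Fourth, follow the gap through time. With no gap, keep the unit. If formerly distinct units approach constant company steadily, keeping both labels and dating the merger is workable. If the gap persists or fluctuates, first try one unit with labelled subsets. There is no established boundary between these cases, so run kinship tests both pooled and split.

Finally, remember that one closely related, merging pair can supply most of a weak trend between kinship and association. Whenever you keep merging units separate, repeat the between-unit test without that pair and report both results.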